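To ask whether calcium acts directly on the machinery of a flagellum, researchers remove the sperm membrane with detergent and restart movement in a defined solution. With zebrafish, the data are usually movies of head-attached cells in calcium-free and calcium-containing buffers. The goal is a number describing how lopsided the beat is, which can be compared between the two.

The procedure follows from what must happen before a flagellum can be measured.

1. The bath must control the axoneme. Make a base of 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40. Demembranate in 20 volumes of base with 0.1 mM EGTA, hold on ice, and use within an hour.
2. The cell must restart, and this matters most. ATP sets both the speed of beating and the chance of beating at all, moving them in opposite directions. Calcium steepens the loss of active cells, for reasons that remain unknown. At pCa 4, 150–200 µM ATP can abolish movement that persists in EGTA. Neither a millimolar recipe nor a working control is therefore a safe guide.
3. It follows that the calcium condition must determine ATP. Reactivate in 10 volumes of base with either 0.1 mM EGTA or 0.1 mM CaCl₂, nominally pCa 4. Begin at 50 µM ATP and also test 100, 150 and 200 µM. Fix ADP at 50 µM, which makes frequency more consistent. Score the beating fraction and frequency separately.
4. Only calcium should differ in the comparison. Adopt for both buffers the ATP level yielding the most steadily beating cells in calcium. If calcium samples alone fail, lower ATP before blaming calcium.
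5. A beating flagellum's shape is an average bend plus an oscillation. Sampling a whole cycle largely cancels the oscillation, so film free flagella at about 100 frames per second and trace at least five frames across one beat.
6. Constant average curvature makes tangent angle linear in arc length. Fit the pooled angles to θ(s) = κs + b, and report |κ| as asymmetry beside the beating fraction. Skewed residuals suggest fitting regions separately.

Expect near symmetry in EGTA and a slower, more lopsided beat in calcium. These frequencies are far below physiological ones. The ATP limit rests on little evidence, and other species often tolerate millimolar levels, so repeat step 3 whenever the species or buffer changes.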